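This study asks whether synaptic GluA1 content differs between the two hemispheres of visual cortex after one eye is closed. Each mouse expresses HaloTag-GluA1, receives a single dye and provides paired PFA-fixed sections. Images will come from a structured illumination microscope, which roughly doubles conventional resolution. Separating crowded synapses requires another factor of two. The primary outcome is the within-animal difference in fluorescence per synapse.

Only unsoftened sections will enter the analysis. Protease or heated SDS could release dye along with its protein, and pairing would not restore the missing signal.

Both hemispheres will be processed together. They will receive acryloyl-X (0.033 mg/ml in PBS, 1 hour), followed by 30 minutes of shaking on ice in PBS with acrylamide (2.7 M), sodium acrylate (0.2 M), bis-acrylamide (0.2 mg/ml), APS and TEMED (2 mg/ml each), and 4-hydroxy-TEMPO (20 µg/ml). Gels will set for 1 hour at 37°C, be trimmed, and pass directly into three 1-hour changes of pure water. This formulation reaches only about twofold with intact tissue, so expansion in PBS would sacrifice needed resolution.

Because tolerance of water differs across laboratories and recipes, a pilot section must pass inspection first. It must show approximately doubled landmark distances, no cracks or warping, and comparable background-subtracted fluorescence summed over matched regions of the raw images.

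We will then segment synapses, subtract local background and integrate each synapse's intensity, after confirming that reconstruction preserves relative brightness. Hemisphere means will be compared with the animal as the unit of analysis.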